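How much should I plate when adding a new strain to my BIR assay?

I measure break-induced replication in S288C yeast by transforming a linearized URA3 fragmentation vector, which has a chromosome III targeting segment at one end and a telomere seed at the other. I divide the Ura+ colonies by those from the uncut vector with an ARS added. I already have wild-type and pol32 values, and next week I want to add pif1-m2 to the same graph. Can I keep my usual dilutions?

**Best answer**

Change your control plasmid before worrying about dilutions. Your circle still carries the telomere seed, and such a circle can give no transformants in pif1-m2 even though it needs no repair. Heavier plating may not help. Zero colonies leave the ratio undefined, and a depressed count inflates it, which could hide a BIR defect.

Use a URA3 CEN/ARS plasmid without telomeric sequence, such as pRS316. Split each competent preparation, giving one portion 100 ng of that plasmid and another 100 ng of linear vector. Choose dilutions from a pilot, correct each count for the fraction plated, and divide linear-vector colonies by pRS316 colonies.

Repeat wild type and pol32 this way too, in at least three independent experiments. The new plasmid may transform better even in wild type, lowering every ratio, so your old values cannot share the graph.

Pif1 acts on telomeric DNA, which makes the seed the likely culprit, but the evidence covers one vector and the mechanism is untested. You can check by transforming your backbone with and without the seed.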